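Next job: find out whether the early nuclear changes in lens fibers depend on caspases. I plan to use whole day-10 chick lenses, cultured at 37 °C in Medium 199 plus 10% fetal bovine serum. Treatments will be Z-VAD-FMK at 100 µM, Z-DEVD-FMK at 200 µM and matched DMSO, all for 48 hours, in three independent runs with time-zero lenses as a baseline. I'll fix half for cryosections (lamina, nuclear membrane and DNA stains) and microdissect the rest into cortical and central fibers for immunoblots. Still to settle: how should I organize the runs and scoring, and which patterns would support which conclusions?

Let's draw the timeline first. Central fibers begin losing organelles around day 12, so our window should cover the early nuclear changes, though probably not complete DNA loss. Culture could slow that progression, so we check that DMSO lenses advance beyond time zero before interpreting any drug effect.

Could the capsule and outer cells keep the inhibitors out? They would have to hold central concentrations below effective levels for much of the 48 hours. The capsule passes far larger molecules, these compounds are cell-permeant and irreversible, and our doses are high, so that seems unlikely. Reduced caspase-type cleavage of PARP or lamin in central fibers would confirm access. The same high doses can inhibit cathepsins and calpains, however, which limits how specifically we can name the enzyme.

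So we go ahead, with all four groups in every run and each embryo's lenses split between inhibitor and DMSO. We score axial sections at fixed distances from the center for nuclear shape, lamina continuity, membrane integrity and chromatin condensation, summarizing per lens and comparing within runs. For blots, we pool each region separately. If both inhibitors hold nuclei near baseline while controls advance, that supports dependence on caspase-3-like activity. Protection by Z-VAD alone suggests other caspases or another sensitive protease. If nuclei change normally while cleavage is suppressed, those changes don't require the inhibited caspases, and we judge each feature separately. If controls don't advance, or we see no evidence of inhibition, a negative result is inconclusive.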